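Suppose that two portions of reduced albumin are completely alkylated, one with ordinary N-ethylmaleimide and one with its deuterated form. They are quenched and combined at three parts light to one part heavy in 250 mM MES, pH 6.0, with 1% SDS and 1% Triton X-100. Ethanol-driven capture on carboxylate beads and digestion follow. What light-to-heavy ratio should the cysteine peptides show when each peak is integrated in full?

Deuterium can shift retention times, but integrating each whole peak takes care of that.

The sample passes through a step whose recovery is easily misjudged, since behaviour in water is an unreliable guide to an unfolded molecule in organic solvent. Albumin's native ethanol tolerance and negative charge suggest that most will escape these beads. In fact, over 90% is captured at pH 6.0, probably through aggregation.

For such a misjudgment to matter, however, the answer must depend on the amount recovered. Here the two forms are combined before they meet the beads, and are chemically almost identical. Whatever fraction of the light form binds, the same fraction of the heavy form binds, and that factor cancels. A student who assumes poor capture predicts weaker peaks, but reaches the correct ratio.

Expect 3:1, and read it directly from the peak areas, with no recovery correction or change to the buffer.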